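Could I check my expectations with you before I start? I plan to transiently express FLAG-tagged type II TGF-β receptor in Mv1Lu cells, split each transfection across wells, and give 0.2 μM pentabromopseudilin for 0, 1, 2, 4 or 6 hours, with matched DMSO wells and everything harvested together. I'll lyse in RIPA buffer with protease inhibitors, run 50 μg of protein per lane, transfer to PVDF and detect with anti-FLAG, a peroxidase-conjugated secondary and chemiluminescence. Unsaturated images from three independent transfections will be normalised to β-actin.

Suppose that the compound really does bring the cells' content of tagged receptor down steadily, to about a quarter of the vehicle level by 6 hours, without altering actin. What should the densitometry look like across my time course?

Your signal reports how much anti-FLAG binds at a given position on the membrane, so the first question is whether anything besides the receptor contributes. Anti-FLAG can recognise native proteins, and a stable one at the same position would put a floor under your curve. If it supplied a fifth of the vehicle signal, a true fall to 25% would read as 40%. To hide the decline, it would have to dominate the band. That is unlikely with reasonable transient expression, especially as it must also co-migrate with the glycosylated receptor at roughly 70 to 90 kDa. An untransfected lane will show what you would see with no tagged receptor at all.

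The receptor could also seem to vanish by moving into material you discard. However, RIPA generally extracts this single-pass protein from both surface and internal membranes, so internalisation alone should not remove its signal. Actin at 50 μg per lane may respond less than proportionally even in an unsaturated image, but with equal loading and unchanged actin, that should have little effect on your ratios.

You should therefore see a progressive decline in FLAG/actin relative to matched DMSO, from 1 at time zero to about 0.25 at 6 hours. If the loss is approximately exponential, the half-life is 3 hours, giving roughly 0.8, 0.6 and 0.4 at 1, 2 and 4 hours. Vehicle lanes and actin should stay about level. Quantify the whole receptor smear or doublet consistently, and go ahead as planned.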